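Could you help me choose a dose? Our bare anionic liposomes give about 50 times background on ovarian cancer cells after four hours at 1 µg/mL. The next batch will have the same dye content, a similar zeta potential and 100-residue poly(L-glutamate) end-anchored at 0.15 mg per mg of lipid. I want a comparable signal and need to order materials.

Your new surface will be packed with chains fixed at one end. Such a layer probably acts as a watery cushion that hinders contact, even when the charge is unchanged. Here it would cover lipid that already binds cells, so an order based on your present dose could fall well short.

In one ovarian line, this graft cuts association to about a tenth of bare, although the same polymer adsorbed over poly(L-arginine) raises it about tenfold. Your signal would become 1 + 0.1 × 49, or about six times background. Don't reuse that factor for other polymers: anchored hyaluronan can improve uptake in CD44-rich liver cancer cells.

Order ten times the lipid, plus enough for a pilot, because recovery by dosing is unproven. Run bare particles at 1 µg/mL beside grafted ones at 1, 3, 10 and 20 µg/mL. Subtract autofluorescence, correct for brightness and interpolate your dose, checking viability and wash background.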